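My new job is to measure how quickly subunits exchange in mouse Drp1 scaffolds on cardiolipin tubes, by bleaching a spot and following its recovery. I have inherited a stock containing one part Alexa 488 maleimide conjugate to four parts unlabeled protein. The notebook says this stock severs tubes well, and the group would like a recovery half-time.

That severing could come entirely from unlabeled protein, while my half-time would describe damaged molecules. This dye can essentially abolish lipid-stimulated GTPase activity in human isoform 3. Reports are mixed and mine is mouse protein, so I must check directly.

I will test the conjugate alone, beside wild type, for tube binding after washing and for GTP hydrolysis with and without cardiolipin liposomes. Failed binding or a rate ratio near one rules it out. Alternatives, including a C-terminal mEGFP fusion, must pass the same tests before I add unlabeled protein.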